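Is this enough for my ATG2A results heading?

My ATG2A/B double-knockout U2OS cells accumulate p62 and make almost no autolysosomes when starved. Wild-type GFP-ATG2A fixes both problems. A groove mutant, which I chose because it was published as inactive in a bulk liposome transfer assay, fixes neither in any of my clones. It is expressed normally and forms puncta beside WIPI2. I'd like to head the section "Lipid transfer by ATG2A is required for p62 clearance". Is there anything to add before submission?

Show that your mutant still tethers membranes, or soften the heading. ATG2A both joins membranes and passes lipid between them, and losing either activity could prevent rescue. Your puncta show that it reaches a membrane, but it may never catch the second. The published assay cannot decide this, since a poor tether also transfers poorly.

Several such mutants have been reported to tether badly. That rests on a brief, unquantified in vitro observation of unknown relevance to cells, so check yours as follows.

1. Search for tethering measurements on those exact substitutions under comparable conditions.

2. Failing that, purify both proteins and measure capture of fluorescent liposomes by membranes on beads. This is the decisive comparison. Use a concentration series, because a weak tether can look normal at saturation. Include a sample without protein, as native vesicles can bind liposomes by themselves.

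3. Measure transfer with the same lipids, vesicle sizes and partners. WIPI4 and membrane-anchored LC3B boost both activities. Use donors containing 2% each of NBD- and rhodamine-labelled lipid, and divide NBD fluorescence by its value after detergent solubilisation.

4. On beads, correct for the amount of donor bound: R = (NBD signal − bleed-through) / rhodamine signal. Divide by R without protein. A value above one indicates dequenching beyond binding. If you score lipid left after washing instead, verify that the tether washes off and confirm by dequenching.

5. If tethering is normal while transfer and rescue are lost, your heading is supported.

If tethering is reduced or you cannot test it, agreement among clones will not help. Transfer may well be needed, but what you can write is: "These residues are needed for a function beyond targeting. The result is consistent with a requirement for lipid transfer in p62 clearance, but a contribution from defective tethering cannot be ruled out."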